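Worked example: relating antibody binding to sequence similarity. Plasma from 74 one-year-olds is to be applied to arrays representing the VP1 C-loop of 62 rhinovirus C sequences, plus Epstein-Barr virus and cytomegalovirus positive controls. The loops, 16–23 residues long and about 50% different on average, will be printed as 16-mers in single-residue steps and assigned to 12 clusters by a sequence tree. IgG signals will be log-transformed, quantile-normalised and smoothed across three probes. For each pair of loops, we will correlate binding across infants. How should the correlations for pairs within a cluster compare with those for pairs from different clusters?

I start with the antibody. By one year, maternal IgG has largely gone, so the signal mostly reflects each infant's own few infections. An antibody raised against one loop enters the plasma and, on the array, can bind that loop or any other that preserves its key contact residues. Close relatives are the likeliest alternatives. Antibodies needing the folded capsid are largely lost in the wash, which weakens some responses, but a 16-mer can carry a typical linear epitope.

At the spot, I wonder whether one signal could be counted under several virus names because their probes are identical. Each loop yields only one to eight 16-mers, and sharing one requires sixteen consecutive identical residues. With about 50% average divergence, that should be confined to the very closest pairs. It could push those correlations towards one, but it would have to involve much of each cluster to account for the whole pattern. Dropping pairs that share probes would show its contribution. Sharing a shorter epitope within different peptides is real cross-recognition, which is what I want to measure.

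Then the fluorescence becomes a number. An infant with generally high binding could raise every correlation, but log transformation and quantile normalisation reduce that effect, and what remains has no reason to follow the tree. Smoothing within a loop averages nearly identical peptides and loses little that matters here.

I expect correlations within clusters to be positive and clearly higher on average than those between clusters, generally declining as sequences diverge. The distributions will overlap, since some distant loops share a short motif, some close ones differ at a critical residue, and rarely recognised loops contribute mostly noise. This would support binding that tracks sequence similarity, without identifying the infecting type or establishing cross-neutralisation.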